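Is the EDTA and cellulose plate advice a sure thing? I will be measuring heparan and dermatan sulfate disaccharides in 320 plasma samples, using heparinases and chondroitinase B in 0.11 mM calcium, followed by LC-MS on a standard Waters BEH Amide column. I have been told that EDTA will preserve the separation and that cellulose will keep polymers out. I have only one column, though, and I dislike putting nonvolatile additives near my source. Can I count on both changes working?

Expect both to work, although neither comes with a guarantee. With calcium-containing digests, the column you are using loses separation relatively quickly without EDTA and maintains it with EDTA. This is known from running the assay, and not from matched columns compared under the two conditions, so I cannot promise you a particular number of injections.

The reason for the protection is unsettled. EDTA may tie up free calcium that would harm the column, or it may strip or mask metals in the column and LC that bind the negatively charged disaccharides. Adding it covers both possibilities, whereas taking out calcium covers only the first. Your filter will be no help with calcium, which passes straight through a 30 kDa membrane. Nonvolatile additives can indeed suppress ionization, but leaving this one out puts your only column's separation at stake.

As for the plate, polyethersulfone and polypropylene give off large quantities of PEG-like polymers in water/acetonitrile, and PEG can itself suppress electrospray. The cellulose plate largely avoids that contamination and lets nearly all of the internal standard through. Buy it by its number, Millipore MSUN03010, because the membrane is listed as both regenerated cellulose and cellulose acetate.

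Your buffer and column are the kind this advice comes from, so you need no pilot comparison. Use these steps for all 320 samples, beginning with the first.

1. Let the digestion finish, then add EDTA to 2.5 mM final, for example 5 µL of a 50 mM stock into 95 µL of digest.
2. Heat for 10 minutes at 95 °C.
3. Pellet the protein at 3364 × g for 5 minutes.
4. Load the supernatant onto the 30 kDa cellulose plate and spin again at 3364 × g for 5 minutes.
5. Mix one volume of filtrate with one volume of acetonitrile in glass, and inject.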